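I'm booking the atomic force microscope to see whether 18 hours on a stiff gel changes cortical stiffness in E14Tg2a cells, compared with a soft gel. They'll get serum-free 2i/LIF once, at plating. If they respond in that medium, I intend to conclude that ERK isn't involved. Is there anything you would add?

Yes, compare both gels using cells adapted to serum/LIF with and without 1 µM PD0325901, which alone suppresses phospho-ERK for 24 hours. Your medium lets phospho-ERK return after around eight, and its CHIR99021 drives the level up. My own view is that this recovery explains why Nanog autorepression survives 2i when PD0325901 alone removes it.

Other groups' results are mixed, so blot phospho-ERK and total ERK in all three media at 2 and 18 hours. Book the microscope once you have a condition that stays suppressed.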